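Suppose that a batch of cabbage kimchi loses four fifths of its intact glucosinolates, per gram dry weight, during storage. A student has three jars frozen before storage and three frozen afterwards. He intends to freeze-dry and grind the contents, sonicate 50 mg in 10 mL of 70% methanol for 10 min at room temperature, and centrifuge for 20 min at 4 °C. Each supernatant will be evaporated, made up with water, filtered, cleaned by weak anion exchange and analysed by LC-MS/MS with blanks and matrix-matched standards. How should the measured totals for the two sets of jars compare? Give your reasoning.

The extraction is a single, fairly brief sonication, which raises the question of whether ten minutes releases the glucosinolates. Freeze-drying and grinding break open the tissue and leave small, porous particles, and glucosinolates are very soluble in aqueous methanol. A small molecule diffuses through a particle about 0.1 mm across in roughly seconds to a minute. There is also 200 mL of solvent per gram of powder, so very little extract remains in the pellet. Ten minutes should therefore recover most of what is present.

To distort the comparison, any shortfall would also have to differ considerably between the two sets. If both gave 90% recovery, true contents of 100 and 20 would read as 90 and 18, which is still an 80% loss. Even recoveries of 85% before storage and 95% afterwards would give an apparent loss of about 78%. Both sets are ground and extracted alike, so there is little reason to expect a larger difference. The methanol curbs myrosinase during extraction, while the cleanup and matrix-matched standards limit bias from ion suppression.

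The stored jars should give a measured total of about one fifth of that in the jars frozen before storage, per gram dry weight. A fivefold difference should stand well clear of ordinary analytical and jar-to-jar variation with three jars per set.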